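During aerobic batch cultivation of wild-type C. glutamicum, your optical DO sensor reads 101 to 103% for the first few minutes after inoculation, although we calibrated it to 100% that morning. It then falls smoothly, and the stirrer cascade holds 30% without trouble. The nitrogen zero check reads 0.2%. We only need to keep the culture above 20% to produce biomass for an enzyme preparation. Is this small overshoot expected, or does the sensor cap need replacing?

Yes, that small overshoot is normal, and nothing you describe suggests the cap needs replacing. A zero of 0.2%, a smooth decline and steady control at 30% all indicate a healthy sensor.

The 100% point represents air saturation under the conditions at calibration, so slight changes in temperature or vessel pressure can move it by a few percent. Just 20 mbar of extra back pressure adds about 2%. You see it only at the start because the cells are not yet consuming enough oxygen to pull the reading down.

Even if the whole 3% were calibration error, a displayed 30% would really be about 29%, comfortably above your 20% minimum. Carry on with the run as it is, without recalibrating. For future batches, set the 100% point after sterilisation and just before inoculation, once the reading has settled at your operating temperature, airflow, stirring and pressure.

Replace the cap when it is scratched or peeling, when the response becomes slow or noisy, or when calibration fails or the sensor diagnostics flag it. For your enzyme preparation, the more useful thing to watch is the end of the batch: a sharp rise in DO with falling stirrer speed usually means the glucose is gone, which is a convenient cue to harvest.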